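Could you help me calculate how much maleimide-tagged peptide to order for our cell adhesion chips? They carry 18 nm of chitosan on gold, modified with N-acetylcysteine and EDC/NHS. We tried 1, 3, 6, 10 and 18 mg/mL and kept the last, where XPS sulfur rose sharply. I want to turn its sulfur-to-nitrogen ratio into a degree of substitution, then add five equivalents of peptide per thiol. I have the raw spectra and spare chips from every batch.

Hold the order until you know that those chips still carry their chitosan. Concentrated thiol appears able to replace such a thin layer by attaching to the metal, and gold-bound sulfur offers your maleimide no free thiol.

First, compare each batch's dry ellipsometric thickness with buffer-only and EDC/NHS-only chips, and extract the gold percentage from your spectra. Drop batches that fall below the buffer-only thickness, especially where gold climbs. These changes precede detectable gold-bound sulfur, so inspect the middle concentrations too. Confirm that the coupling mixtures were near pH 6.5 to exclude acid dissolution.

Second, fit S 2p and drop any batch with thiolate near 162 eV. Subtracting that component cannot rescue a damaged chip, because the remaining sulfur may not be on chitosan.

Third, calculate total sulfur times the 164 eV fraction for intact batches, and adopt the concentration where its plateau begins.

Size the order from that batch, treating the estimate as rough. The 164 eV signal includes unreactive disulfide, and EDC adducts add nitrogen to your ratio. Before using peptide, verify that the coating and its thiol survive your culture conditions.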